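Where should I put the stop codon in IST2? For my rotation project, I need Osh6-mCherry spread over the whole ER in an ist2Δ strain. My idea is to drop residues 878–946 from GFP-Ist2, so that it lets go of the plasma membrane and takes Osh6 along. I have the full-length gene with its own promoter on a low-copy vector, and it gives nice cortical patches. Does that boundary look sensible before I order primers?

I would change the design. Ist2's long disordered tail seems to need both ends anchored. Your truncation tends to mislocalize and apparently aggregate, even at native expression, so don't count on dimmer colonies. A substitute plasma membrane anchor rescues it but returns Osh6 to the contacts.

Instead, try grafting the Osh6-binding region, residues 704–761, onto a well-behaved ER protein with a 23–40-residue spacer. This is untested, so pilot several versions. Experience varies between labs, so image them beside your truncation and full-length Ist2, looking for a nuclear ring without stray puncta.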